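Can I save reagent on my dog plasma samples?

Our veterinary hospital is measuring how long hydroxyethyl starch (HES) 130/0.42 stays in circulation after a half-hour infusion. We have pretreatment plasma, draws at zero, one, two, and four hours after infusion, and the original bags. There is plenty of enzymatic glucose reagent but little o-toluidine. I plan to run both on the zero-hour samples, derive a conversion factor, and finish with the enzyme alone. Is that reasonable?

Best answer: Order more o-toluidine, because your zero-hour starch has already spent up to half an hour inside a dog.

The enzyme detects only glucose units without hydroxyethyl groups. The fraction carrying those groups, called the degree of substitution (DS), rises in circulation, probably because lightly substituted material is cleaved and cleared first. Most of the rise is over when infusion ends. Expect o-toluidine, which detects both kinds of unit, to read roughly 15–30% above the bag-calibrated enzymatic assay at your first draw and through four hours. Your factor would treat a real polymer change as a calibration difference and miss any later drift.

1. Digest the plasma with hot alkali, precipitate HES with ethanol, hydrolyze it with acid, and neutralize. Treat standards from the bag identically, and run both assays on every hydrolysate.
2. Measure the infusate's unsubstituted fraction. It should be near 1 − DS₀, where DS₀ is the starting substitution, giving 0.58 for your product.
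3. Spike ice-cold pretreatment plasma with infusate and process it at once. This is where the assays should agree. Never use the zero-hour draw to check agreement or rescale results.
4. Report the o-toluidine concentration at every time, including the peak.
5. Calculate DS = 1 − U/T, using molar unsubstituted glucose (U) and total glucose (T) before conversion to HES. The ratio of o-toluidine to enzymatic HES is (1 − DS₀)/(1 − DS), so a DS of 0.52 would give about 1.21.
6. Within each dose, test the change from bag to first draw separately from subsequent change. To see the onset, sample during infusion.

Agreement in spikes with disagreement after treatment supports altered polymer. The calculated DS is not independent confirmation, since it comes from the same readings. The expected size and timing rest on limited pig evidence, so let step 6 tell you what happens in dogs.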